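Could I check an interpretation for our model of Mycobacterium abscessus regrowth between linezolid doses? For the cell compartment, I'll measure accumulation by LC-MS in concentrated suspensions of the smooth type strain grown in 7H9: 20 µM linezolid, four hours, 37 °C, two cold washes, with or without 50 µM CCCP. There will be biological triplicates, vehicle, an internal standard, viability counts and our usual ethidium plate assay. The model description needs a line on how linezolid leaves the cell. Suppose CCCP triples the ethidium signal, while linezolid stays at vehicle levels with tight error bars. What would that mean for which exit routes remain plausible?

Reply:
A tripled ethidium signal would show that CCCP acts on your cells, provided the plate assay uses a comparable density, since concentrated suspensions can soak up a lipophilic uncoupler. Your viability counts cover killing. But ethidium is a cation that crosses membranes slowly, so pumping strongly affects its level. Linezolid is small and neutral, and need not behave similarly.

It is tempting to conclude that proton-driven pumps are out, leaving ATP-driven transporters and diffusion. However, four hours of uncoupling will probably lower ATP too, so this treatment cannot cleanly separate the pump families. If the measurement faithfully tracked free intracellular drug, an unchanged level would suggest that passive exchange outpaces whichever pumps were disabled.

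My main doubt is whether it does track free drug. The internal standard corrects for ion suppression, but LC-MS only sees what survives two washes. Cold slows diffusion without stopping it, and a permeant molecule has many minutes to leave a very small cell during spinning and resuspension. What remains may be mostly bound to ribosomes or the envelope. Ribosomal sites could be approaching saturation at 20 µM, while surface binding would follow the external concentration. CCCP could therefore raise free linezolid severalfold and barely change the pellet's content. Tight error bars would not help, because a bound residue can be very reproducible.

I would read that result as leaving passive diffusion, proton-driven efflux and ATP-driven efflux all plausible. Wash loss is a risk whose size is unknown here, but I am confident this design cannot exclude any of them. For the model, write: "Linezolid exit is represented by a lumped first-order rate of unspecified mechanism; CCCP did not alter wash-resistant cell-associated drug."

Before using the measured amount to set the cell compartment, compare washed pellets with cells spun through silicone oil, with and without CCCP, correcting for carried-over medium. Any pool that escapes during washing would also empty quickly between doses, which matters for your regrowth predictions.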